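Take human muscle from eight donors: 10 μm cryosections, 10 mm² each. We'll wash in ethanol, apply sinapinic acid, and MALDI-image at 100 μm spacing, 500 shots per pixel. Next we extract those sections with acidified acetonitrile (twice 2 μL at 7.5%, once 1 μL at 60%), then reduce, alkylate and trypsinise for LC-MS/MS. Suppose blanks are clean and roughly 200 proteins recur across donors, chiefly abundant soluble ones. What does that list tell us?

In MALDI, the matrix absorbs the laser energy, and only a small share of the protein is desorbed from the crystals at the surface. We might wonder whether imaging depletes the section, but most protein remains in the 10 μm of tissue beneath, and sinapinic acid redissolves in acidified acetonitrile, releasing what it holds. Losses should therefore barely alter our list. Its bias comes mainly from our mild, small-volume extraction, which favours soluble proteins over membrane proteins and assembled myofibrils. We can read the roughly 200 proteins as the abundant, readily extracted proteins reproducibly present in these sections. They give us a sound candidate list for assigning imaging peaks, although absence from it doesn't mean absence from muscle.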